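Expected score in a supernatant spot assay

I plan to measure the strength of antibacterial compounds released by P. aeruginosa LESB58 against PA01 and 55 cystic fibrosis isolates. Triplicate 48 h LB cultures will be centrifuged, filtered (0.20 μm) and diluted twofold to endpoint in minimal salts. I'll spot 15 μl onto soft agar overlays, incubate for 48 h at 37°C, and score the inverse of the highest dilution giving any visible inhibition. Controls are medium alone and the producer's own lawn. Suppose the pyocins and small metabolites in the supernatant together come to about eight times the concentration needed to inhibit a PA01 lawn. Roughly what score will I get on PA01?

Let's follow an LESB58 cell through those 48 hours. It carries several inducible prophages, and as the culture grows, a fraction of its neighbours spontaneously induce and burst. The broth therefore collects infectious phage alongside pyocins and metabolites. These particles stay suspended when we pellet the cells, largely pass through a 0.20 μm filter, and generally survive dilution in minimal salts.

Now we land on PA01, which is growing in soft agar and is susceptible to several LES phages. A pyocin can kill but cannot copy itself, so the chemical activity fades at about 1:8. A phage infects a cell, releases progeny within roughly an hour or two, and spreads to the neighbours. Some infected cells survive as lysogens, making the clearing turbid, but we are scoring any visible inhibition, so it still counts.

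How much phage would change our answer? A 15 μl spot at 1:16 contains about 1 μl of original supernatant, so just 10,000 infectious particles per ml would give around ten plaques beyond the chemical endpoint. As a rough estimate, spontaneous release from this strain could give a million per ml or more. At a million, we would still see about fifteen plaques at 1:1,024. Our controls would not warn us, because medium contains no phage and LESB58 is immune to its own.

We should therefore expect a score far above 8, probably in the thousands or higher, with the exact value set by phage titre. The telltale sign will be spots breaking into discrete plaques on dilution instead of fading evenly. To measure the compounds, we should record plaques separately, check whether material picked from endpoint spots propagates on fresh PA01, and repeat the titration with a phage-resistant indicator confirmed to retain pyocin sensitivity. Ultrafiltration alone would mislead, since it also removes the large tailed pyocins.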